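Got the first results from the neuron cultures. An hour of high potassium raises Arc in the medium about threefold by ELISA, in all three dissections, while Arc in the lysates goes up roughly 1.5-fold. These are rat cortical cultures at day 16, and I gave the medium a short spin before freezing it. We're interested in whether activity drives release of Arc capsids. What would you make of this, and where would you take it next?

This is good evidence that depolarisation increases extracellular Arc, and the larger rise in medium than in lysate suggests more than just increased expression. It doesn't yet show capsid release, because a short spin leaves free protein, vesicles and small debris together. The main alternative is leakage, since a little damage could triple a small extracellular pool.

I'd first measure LDH and blot for an abundant cytosolic protein, using a dilution series of lysate to see whether that much lysis could explain your Arc. Use fresh medium for LDH, as freezing reduces its activity. Also calculate released Arc as a fraction of the total per well. If you added KCl on top of the medium, include an equimolar NaCl control.

Next, find out what form the Arc is in. Pool fresh medium from several dishes, clear it at 2,000 g for 10 minutes and 10,000 g for 30 minutes, then spin at 100,000 g for 90 minutes and assay pellet and supernatant. Treat the resuspended pellet with proteinase K, with and without 1% Triton, and read it by blot. Protection that disappears with detergent indicates membrane enclosure. Check the ELISA with and without detergent too, because it may be missing enclosed Arc, and spike a standard into both media to check recovery.

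To connect release to activity, try about 50 µM bicuculline, with and without 1 µM TTX. For the potassium response, use calcium-free medium or nimodipine instead, since direct depolarisation bypasses TTX. A time course at 10, 30 and 60 minutes with and without cycloheximide would help separate release of existing Arc from new synthesis.

If the Arc is particulate and leakage is low, test for capsids by seeing whether it still sediments as a large complex on a sucrose gradient after mild detergent, then examine those fractions by immunogold EM, with Arc knockdown as the control. If it is mostly soluble, you may still have regulated release, but capsids become a less likely explanation.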